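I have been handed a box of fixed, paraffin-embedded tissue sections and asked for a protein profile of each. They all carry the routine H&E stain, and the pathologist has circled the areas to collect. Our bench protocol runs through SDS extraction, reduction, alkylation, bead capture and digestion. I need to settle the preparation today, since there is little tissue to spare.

The dye will follow the protein into my lysate. If I add DTT and iodoacetamide there, I risk losing most of the peptides, with eosin the likely but unconfirmed culprit. So I will capture the protein on SP3 beads first, using 2.5 volumes of acetonitrile, and give it two 70% ethanol rinses and an acetonitrile rinse. Only once it is in ammonium bicarbonate will I reduce, alkylate and add trypsin. That should bring recovery close to normal, which I will verify by assaying peptides against a matching unstained section.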